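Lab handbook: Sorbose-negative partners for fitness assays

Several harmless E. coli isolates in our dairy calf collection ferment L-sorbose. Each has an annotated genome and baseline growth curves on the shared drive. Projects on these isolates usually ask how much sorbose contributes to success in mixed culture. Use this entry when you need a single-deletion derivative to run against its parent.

1. Delete the reductase gene sorE in frame. Removing the transporter genes sorAM can leave growth intact, probably through overlapping phosphotransferase systems. SorD is also a risky target because sorbitol metabolism has a counterpart.
2. Follow washed cells on sorbose alone for 72 hours, with parent and no-carbon controls. Slow use can take two days to show, and this target choice has little testing across isolates.
3. In replicate broth cultures of each strain, calculate R as growth curve area with sorbose divided by area without. A mutant R near one suggests a clean block, while a higher value suggests continued use. A lower value indicates inhibition, possibly from accumulated sugar phosphate.
4. If the mutant is inhibited, titrate sorbose until it helps the parent and spares the mutant, because sensitivity inflates the apparent nutritional benefit.
5. Verify glucose growth and complementation to exclude unrelated defects.
6. Compete with and without sorbose in broth. Divide the final mutant-to-parent ratio by the initial ratio, expecting about one without sorbose. If inhibition persists, label the effect as nutrition and sensitivity combined.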